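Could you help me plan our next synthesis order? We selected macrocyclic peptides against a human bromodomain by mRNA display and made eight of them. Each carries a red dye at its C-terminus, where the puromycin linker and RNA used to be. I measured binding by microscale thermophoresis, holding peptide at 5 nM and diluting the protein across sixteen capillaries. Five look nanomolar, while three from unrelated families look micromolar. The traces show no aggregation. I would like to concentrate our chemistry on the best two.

Use the next order to get all eight without dye, and postpone choosing. Your instrument has measured eight conjugates, whose order of affinity may differ from that of the peptides. Carrying RNA during selection does not establish that a terminus will accept a fluorophore. The dye and its spacer are chemically different attachments, and might collide with the protein or distort the ring. That can make a nanomolar ligand appear micromolar while leaving the traces flawless.

1. Alongside the dye-free set, make N-terminally labelled versions if the budget and ring chemistry allow. Use short spacers and change nothing else. The dye-free set takes priority.

2. Repeat the titrations with each conjugate. Fit the signal as baseline + amplitude × f, with f = [S − √(S² − 4RL)]/(2L). R is total bromodomain, L is total fluorescent peptide, and S = R + L + Kd. A gap between label positions far beyond your repeat error suggests interference.

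3. Determine each dye-free affinity by surface plasmon resonance (SPR) or by displacement. For displacement, add enough protein to bind 50–80% of one conjugate, then titrate the competitor. Even a weakened conjugate works if you use its own measured Kd.

4. Fit displacement with the mass balance R = r + Lr/(Kd + r) + Ir/(Ki + r), where r is free protein, I is total competitor and Ki is its dissociation constant. The bound tracer fraction is r/(Kd + r). Simple IC50 conversions ignore depletion.

5. Move to SPR if the midpoints crowd around the protein concentration. Do likewise for a peptide that fails to displace another family's tracer, since it may bind elsewhere.

6. Pick your two by dye-free affinity, and measure again whenever you attach cargo.

The evidence for errors this large is slim and comes from phage display, so I cannot say how likely one is here. Your three may really be weak, and the unlabelled measurements will tell you.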